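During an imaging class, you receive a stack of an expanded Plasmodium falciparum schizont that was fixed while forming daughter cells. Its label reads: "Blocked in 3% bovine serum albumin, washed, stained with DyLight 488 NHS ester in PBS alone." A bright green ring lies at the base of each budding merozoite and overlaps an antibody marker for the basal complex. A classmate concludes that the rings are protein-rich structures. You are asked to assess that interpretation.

Question 1: When would reading this dye as protein density mislead you?

Answer: It would mislead if the dye solution contained 3% albumin. That mixture highlights host, parasite and nuclear membranes, giving outlines that can be subtracted from DAPI to resolve touching nuclei.

Question 2: Does that apply to this specimen?

Answer: No. Albumin was used only for blocking, which preserves the density pattern.

Question 3: What should you conclude?

Answer: Your classmate is right. Read the brightness conventionally and identify the rings as protein-dense basal complexes, in agreement with the antibody.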